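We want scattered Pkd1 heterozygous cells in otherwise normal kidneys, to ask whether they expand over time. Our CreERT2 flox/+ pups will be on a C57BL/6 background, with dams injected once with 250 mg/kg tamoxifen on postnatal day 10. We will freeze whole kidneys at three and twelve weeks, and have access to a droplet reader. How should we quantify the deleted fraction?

Choosing an assay means assuming a range, and yours depends on how well induction works at one particular age. Efficiencies familiar from newborns need not hold a week later, even after allowing for growth.

Here the difference is large and unexplained. Measured kidney Pkd1 deletion approaches a third with day 2 dosing, yet is barely detectable by days 8–10. The usual ratio of copies inside and outside the floxed region has noise worth 4–6 percentage points in heterozygotes, which would bury your baseline. It also counts retained circles of excised DNA as undeleted. Their dilution with growth might even mimic expansion, though that is untested.

Build a droplet assay across the recombined junction, and design it for 1% deletion or less. Calibrate it on known mixtures of recombined and unrecombined DNA, and establish background with uninduced kidneys. Load about 100 ng per 25 µL and combine wells to collect at least 100 positives, for roughly 10% counting error. Then pilot day 10 in several litters, with day 2 as a positive control, and repeat the measurement for any other injection day you adopt.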